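RepeatModeler and RepeatMasker are meant to find the repetitive DNA in a genome. They look for scattered elements and short repeating units, so long tandem arrays can slip past both. You get a believable total that may be far too small. A tool that recognises some forms of its target reports the others as missing.

Now take a choice at the microscope.

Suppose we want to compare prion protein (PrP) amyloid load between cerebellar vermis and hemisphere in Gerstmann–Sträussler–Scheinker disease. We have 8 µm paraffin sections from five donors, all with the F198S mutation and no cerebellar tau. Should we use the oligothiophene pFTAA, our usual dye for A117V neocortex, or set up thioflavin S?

Notice that pFTAA earned our trust on a different variant. Like the software, a dye needs a particular feature to recognise, and the F198S cores could be our tandem arrays.

Here the suspicion is borne out, although the evidence is thin. In F198S cerebellum, pFTAA can leave true amyloid cores dark, possibly because their filaments fold differently. It also does something the genome example wouldn't predict: it lights a surrounding rim, probably amyloid-β (Aβ). Even without tau, you could be comparing the wrong protein between regions.

So choose thioflavin S, and keep formic acid retrieval off those sections. Because it too binds Aβ, stain neighbouring sections with mid-region PrP and Aβ antibodies. Keep the PrP-positive cores, exclude the Aβ rims, and report core area as a percentage of tissue sampled.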